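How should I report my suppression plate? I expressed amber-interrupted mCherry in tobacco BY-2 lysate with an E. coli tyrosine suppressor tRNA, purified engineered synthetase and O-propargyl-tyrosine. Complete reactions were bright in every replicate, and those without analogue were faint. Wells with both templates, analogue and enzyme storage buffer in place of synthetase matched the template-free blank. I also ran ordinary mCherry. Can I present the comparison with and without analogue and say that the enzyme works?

Yes, you can. That comparison misleads when the extract itself loads the analogue onto the suppressor tRNA. This appears to happen with 4-azido-phenylalanine in BY-2, although the evidence is slim and the responsible enzyme is unknown. Under those circumstances, fluorescence depends on the amino acid even if the added synthetase does nothing.

Your storage-buffer wells settle the point. They contained everything the lysate would need to do the job alone, and they stayed at background. Adding synthetase made the reactions bright, so you can credit it.

Go ahead with the standard analysis. Subtract the blank from every reading, then divide the values with and without analogue by the ordinary mCherry value. Report the first as total suppression and the second as readthrough with natural amino acids when analogue is absent, showing the spread among replicates. No further correction is needed.

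For direct evidence of the alkyne in your protein, use click labeling or mass spectrometry. Your conclusion applies to this analogue, tRNA and lysate, so include the buffer wells again when any of them changes.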